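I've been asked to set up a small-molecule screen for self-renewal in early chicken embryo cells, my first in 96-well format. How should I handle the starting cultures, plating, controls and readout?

I'd screen one expanded batch of cells in a medium that only just maintains them, and read out NANOG or PouV by imaging. Get the controls separating reliably before using any library.

1. Derive cultures from pooled stage X blastoderms, or obtain an established line, and bank early passages. A good maintenance medium to start with is ovotransferrin, IWR-1 and Gö6983. If you use FGF2 with Wnt inhibitors instead, start on STO feeders, since the cells tend to differentiate on primary mouse fibroblasts in that medium, and expect only several passages. Fresh pooled cells are better if your question concerns derivation, but are noisier.
2. Pilot 1,000, 2,500 and 5,000 cells per well in 100 µL, using black, clear-bottomed plates. Go feeder-free on laminin or Matrigel if the cells tolerate it. Otherwise, use one feeder batch and include feeder-only wells.
3. Fill the outer wells with PBS, mix the suspension often, and rest plates for 20 minutes at room temperature so that cells settle evenly.
4. Reduce or withdraw one maintenance component so that most cells differentiate within four days. Add compounds after overnight attachment, at 1 and 5 µM, with DMSO matched at 0.1%. Refresh at 48 hours.
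5. Scatter six full-medium positive controls and six vehicle controls across each plate, leaving 48 test wells. Run duplicates on separate plates. Aim for a Z′ near 0.5 in a control-only pilot, although somewhat lower is workable with replicates.
6. Fix on day 4 and stain with DAPI and an antibody validated in chicken, since many mammalian ones fail. Score both the number and percentage of positive cells, so that toxicity doesn't look like a hit. Alkaline phosphatase is a cheaper first pass, but is less specific.
7. Normalise within each plate, then retest hits from fresh powder in an eight-point dose response on independently derived cells.

The deciding test is whether a hit sustains cells through three to five passages and leaves them able to differentiate, because a four-day assay also rewards compounds that merely delay differentiation.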